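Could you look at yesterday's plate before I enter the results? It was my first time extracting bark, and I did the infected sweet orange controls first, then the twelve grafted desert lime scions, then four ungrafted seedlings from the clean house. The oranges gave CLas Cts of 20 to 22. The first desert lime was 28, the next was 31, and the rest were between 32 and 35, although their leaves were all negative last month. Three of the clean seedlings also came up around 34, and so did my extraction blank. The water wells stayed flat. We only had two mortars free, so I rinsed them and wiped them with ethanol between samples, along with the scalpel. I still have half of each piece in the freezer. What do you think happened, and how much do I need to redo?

This looks like carryover from the sweet oranges during extraction, so don't enter the desert limes or seedlings as positive. The signal fades in processing order and reaches your extraction blank, while the flat water wells argue against contaminated PCR reagents. Rinsing and ethanol don't destroy DNA, and about 1% carryover from a Ct 21 sample gives Ct 28.

Some desert lime bark could be truly positive despite negative leaves, especially near the graft, but this plate can't tell you. Re-extract all twelve scions and four seedlings, since rerunning their DNA won't help. The orange results are strong enough to stand.

1. Wash the mortars and pestles with detergent, soak them in fresh 10% household bleach for 10 to 15 minutes, then rinse thoroughly and dry. Do this between samples, soaking one while you use the other. Bleach the bench and forceps too.
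2. Use fresh reagent aliquots and filter tips, with a new blade and cutting surface for each piece.
3. Trim a few millimetres off the cut edges of each frozen half, keeping it cold, because the original scalpel may have contaminated them.
4. Extract two seedlings and a blank first, swirling the blank's buffer in the cleaned mortars. Check that they are negative before using any scion tissue.
5. Extract the scions, saving some tissue if you can, with one seedling midway and another at the end, followed by a mortar blank.
6. Run duplicates with your plant internal control, loading diluted orange DNA last as the positive control.

If the blanks and seedlings stay flat, enter the new results, confirming any positive scion with freshly cut bark at a recorded distance above the union. Record those as "CLas DNA in bark" and judge susceptibility from leaves, regrowth and transmission tests, since an infected rootstock can supply that DNA even high up a resistant stem. If the blanks still amplify, replace the extraction reagents, clean the pipettes and switch to disposable grinding bags or bead tubes. If the seedlings amplify but the blanks don't, suspect the frozen pieces and resample the plants. In future, always cut and grind known positives last.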